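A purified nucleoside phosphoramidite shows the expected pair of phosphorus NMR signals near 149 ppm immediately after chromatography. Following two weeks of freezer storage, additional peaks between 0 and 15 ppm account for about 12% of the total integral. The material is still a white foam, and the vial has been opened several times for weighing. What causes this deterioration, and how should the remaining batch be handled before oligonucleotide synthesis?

This is most likely hydrolysis, caused by moisture condensing on the cold foam when the vial was opened and catalysed by traces of acid from the silica. H-phosphonate products typically appear around 7 to 15 ppm. Air oxidation gives a phosphoramidate in the same region, and neither changes the foam's appearance.

A proton-coupled phosphorus spectrum distinguishes them, because P–H species split by roughly 600 to 720 Hz and the oxidation product does not. Use dry CD3CN, since acidic CDCl3 can itself cause the damage.

At 12%, I would repurify. Run a short, fast silica column pretreated with triethylamine, using your original eluent with 1 to 2% triethylamine. The impurities are generally more polar and elute later. Coevaporate two or three times with anhydrous acetonitrile below 30 °C, dry overnight under high vacuum, and aim for at least 98% by phosphorus NMR. If there is too little to purify, it may serve for one short test sequence, with the concentration corrected for purity and a double coupling.

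Store single-use portions under argon at −20 °C with desiccant, and let each reach room temperature before opening. For synthesis, make a fresh solution, usually 0.1 M, in acetonitrile containing under 30 ppm water, and stand it over activated 3 Å sieves for a few hours.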